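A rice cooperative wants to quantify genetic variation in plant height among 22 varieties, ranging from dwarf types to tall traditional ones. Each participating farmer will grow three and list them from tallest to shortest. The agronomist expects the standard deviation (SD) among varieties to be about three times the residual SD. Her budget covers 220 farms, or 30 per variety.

1. What happens if she estimates means from the ranks, then estimates genetic SD using inverse-variance weights?

It tends to come out too small. The tallest and shortest varieties rarely change places with others, so they get enormous variances and negligible weight.

2. Is her replication sufficient?

Probably not. Thirty generally suffices for SD ratios below two. At three, she may need over 100 farms per variety.

3. What should she do?

She should simulate both stages at ratios of three and higher, keeping every variety, and add farms until bias is acceptable. Otherwise, she should report only the order.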